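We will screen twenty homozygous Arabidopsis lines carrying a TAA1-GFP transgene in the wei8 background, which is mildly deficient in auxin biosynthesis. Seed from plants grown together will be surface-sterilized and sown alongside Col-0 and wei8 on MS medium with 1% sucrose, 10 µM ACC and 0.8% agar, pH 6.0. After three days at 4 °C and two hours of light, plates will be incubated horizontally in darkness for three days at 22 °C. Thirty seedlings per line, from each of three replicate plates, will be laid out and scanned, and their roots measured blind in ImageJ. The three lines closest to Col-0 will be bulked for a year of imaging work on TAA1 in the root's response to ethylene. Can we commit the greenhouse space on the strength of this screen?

The main question is whether a mild auxin deficiency leaves enough of a phenotype to score rescue. On plain medium it might not, but ethylene inhibits root elongation largely by stimulating local auxin synthesis through TAA1. On ACC, wei8 roots therefore stay distinctly longer than Col-0 roots, and a functional transgene should shorten them again. The screen tests the very function that the imaging will examine, and both controls show the available range directly.

The growth conditions raise no real objection. Three dark days on 10 µM ACC is a standard triple-response assay, and the sucrose and pH are ordinary. Horizontal plates would be awkward for measuring roots in place, but the seedlings are laid out before scanning. Seed from plants grown together, stratification and a light pulse limit differences in germination, while replicate plates and blind measurement address plate effects and bias. Chance may shuffle the order of similarly rescued lines, but that is harmless, since any well-rescued line will serve.

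What remains is what a short root can prove. Col-0 is strongly inhibited at this dose, so a line whose roots are short for another reason, such as a disruptive insertion or excess auxin production, could resemble it. That is a possibility in an individual line, and is unlikely to account for all three selections. Rescue also does not guarantee useful fluorescence, because a little enzyme may restore the response while giving a weak signal. Neither point undermines the screen, and both can be settled within about a week using spare seed, which is cheap against a year of imaging.

The greenhouse space can be committed with good confidence, provided the best lines do resemble Col-0 and are clearly separated from wei8. While the plants for bulking are getting started, the three chosen lines should be grown beside Col-0 without ACC to confirm normal root length, and viewed under the microscope to confirm usable GFP in the expected root-tip pattern.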